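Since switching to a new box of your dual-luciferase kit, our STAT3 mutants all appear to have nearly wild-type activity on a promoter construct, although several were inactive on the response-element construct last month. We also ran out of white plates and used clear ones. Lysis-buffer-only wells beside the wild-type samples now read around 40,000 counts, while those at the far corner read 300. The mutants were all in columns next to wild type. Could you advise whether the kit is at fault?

The kit is unlikely to be at fault, as your blanks point to light leaking between wells in the clear plates. Lysis buffer reading 40,000 counts beside wild type and 300 in the far corner means that inactive mutants in neighbouring columns would also pick up a large false signal.

Please repeat the readings in solid, opaque white plates, using leftover frozen lysate if you have it. Black plates also work, with lower counts. Include blanks beside wild type, which should fall close to background. If you only have clear plates, read each sample in a separate run with no other glowing wells present. I wouldn't try to rescue the existing data by subtraction, since leakage varies with position and affects both luciferases.

The change of reporter could also matter. A natural promoter responds to other factors and may depend little on STAT3, so run both constructs side by side with empty vector, wild type and a known inactive mutant, with and without your usual stimulus. If empty vector is nearly as high as wild type, that construct cannot distinguish your mutants, and you should use the response-element reporter.

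Should the mutants still look active on both constructs, test the same lysates with the old and new kits, and send the supplier the lot numbers if they disagree.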